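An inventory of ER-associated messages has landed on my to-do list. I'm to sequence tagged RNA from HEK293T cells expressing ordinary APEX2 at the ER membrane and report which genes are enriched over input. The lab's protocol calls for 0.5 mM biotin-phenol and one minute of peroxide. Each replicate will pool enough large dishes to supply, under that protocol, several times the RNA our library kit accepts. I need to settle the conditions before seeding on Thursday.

Half-millimolar probe limits RNA yield in these cells, so when material is short, I'd use 5 mM biotin-aniline and a 10-second pulse. Here, though, each replicate will already supply more than I can put into a library. What matters for my inventory is coverage and specificity, and in ER sequencing the higher-yield conditions improve neither over ordinary APEX2 with the usual probe. Our protocol is valid for this job. I'll seed on Thursday and label with 0.5 mM biotin-phenol and one minute of peroxide.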